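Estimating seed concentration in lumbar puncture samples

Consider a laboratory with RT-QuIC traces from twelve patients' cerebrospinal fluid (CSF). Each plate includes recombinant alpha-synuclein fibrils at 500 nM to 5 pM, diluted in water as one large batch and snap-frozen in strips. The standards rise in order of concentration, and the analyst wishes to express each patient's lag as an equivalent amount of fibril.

An orderly curve can still be biased by its diluent and freezing history. Even one freeze and thaw can accelerate water-diluted fibrils, especially weak standards, making unknowns read low. Fibrils in CSF appear unaffected, although the evidence is limited.

Prepare standards from concentrated stock in seed-negative CSF, plot lag against log concentration, and interpolate within the straight region. CSF itself speeds seeding in some laboratories and inhibits it in others, so spike one dose into several donors' negative CSF beside a fresh water dilution. Report patient values as approximate, together with that spread.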